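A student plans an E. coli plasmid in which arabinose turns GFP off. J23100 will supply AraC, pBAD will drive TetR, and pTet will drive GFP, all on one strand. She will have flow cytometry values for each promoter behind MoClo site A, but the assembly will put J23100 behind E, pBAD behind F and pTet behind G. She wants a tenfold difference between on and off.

**1. Can she design from the site A values?**

No. Changing the four-base scar upstream of a promoter can alter expression more than tenfold. Among A, E, F and G, her layout gives both J23100 and pBAD their weakest site. Altered polymerase contact is a likely explanation, but it is unconfirmed, and the remedy does not depend on it.

**2. What should she build first?**

She needs a screened spacer for each promoter, since spacers merely designed to be neutral can leave circuits unreliable. She sets a reporter target, then inserts 36 random bases between scar and promoter by inverse PCR and blunt ligation, using two phosphorylated primers with 18 degenerate bases at each 5' end. She screens about two 96-well plates per promoter, testing regulated ones induced and uninduced with their regulator present. Retested, sequenced matches become single spacer-promoter parts.

**3. Can she leave pTet bare?**

Although pTet barely responds to these scars, insulating it still improves circuit performance. She should insulate all three, then measure the finished inverter with and without arabinose.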